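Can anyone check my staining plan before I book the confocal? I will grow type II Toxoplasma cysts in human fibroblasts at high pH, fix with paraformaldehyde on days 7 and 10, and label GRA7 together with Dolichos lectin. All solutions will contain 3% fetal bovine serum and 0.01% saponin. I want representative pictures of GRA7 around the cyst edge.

Your plan is fine. Leaving saponin in every solution causes trouble when the target is GRA5 in mature cysts, where edge staining disappears and can be mistaken for movement. You are labeling GRA7, which remains peripheral under exactly this treatment at days 7 to 10. The lectin will show the wall too, so a separate short permeabilization is unnecessary for these pictures. Block for 30 minutes at room temperature in your serum and saponin mixture, keep it through the staining, and image both ages with the same settings.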